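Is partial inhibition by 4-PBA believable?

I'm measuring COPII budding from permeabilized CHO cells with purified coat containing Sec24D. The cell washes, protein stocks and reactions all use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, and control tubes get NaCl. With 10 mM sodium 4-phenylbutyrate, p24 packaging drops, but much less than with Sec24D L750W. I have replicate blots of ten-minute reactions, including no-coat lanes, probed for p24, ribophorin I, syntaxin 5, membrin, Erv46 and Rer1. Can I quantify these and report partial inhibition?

Best answer: A hasty verdict would blame your buffer for masking the drug and send you off to repeat a sound experiment. That worry applies to KHM or B88, which contain roughly 110–160 mM acetate. Acetate binds the Sec24 B-site arginines that recognize carboxylates on cargo and on 4-PBA, so it could compete with both. However, your washes, proteins, reactions and salt controls all use chloride. There is no acetate to remove or correct for, and you can analyze the blots you have.

1. Check that ribophorin I is essentially absent from the vesicle fractions and that little cargo appears without coat. This shows that you are measuring budding from intact membranes.
2. Quantify unsaturated bands. Within each replicate, divide each protein's signal with drug by its signal in the NaCl control.
3. Confirm that the ratios for syntaxin 5, membrin, Erv46 and Rer1 change together, and take their mean. These cargoes do not depend on the B site, so they report vesicle yield, which falls when the site is blocked.
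4. Divide the p24 ratio by that mean to get corrected packaging.
5. Do the same for L750W relative to wild-type coat. This defines complete blockade, which you should expect to leave roughly a fifth to a quarter of corrected p24 packaging.
6. Report the corrected drug and mutant values side by side, with their spread across replicates.

If the corrected drug value lies between the control and the mutant, call it partial inhibition. That is the ordinary behavior of a ligand with millimolar affinity, and 10 mM should roughly halve p24 packaging in this system. The gap between drug and mutant gives you no reason to change your conditions.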